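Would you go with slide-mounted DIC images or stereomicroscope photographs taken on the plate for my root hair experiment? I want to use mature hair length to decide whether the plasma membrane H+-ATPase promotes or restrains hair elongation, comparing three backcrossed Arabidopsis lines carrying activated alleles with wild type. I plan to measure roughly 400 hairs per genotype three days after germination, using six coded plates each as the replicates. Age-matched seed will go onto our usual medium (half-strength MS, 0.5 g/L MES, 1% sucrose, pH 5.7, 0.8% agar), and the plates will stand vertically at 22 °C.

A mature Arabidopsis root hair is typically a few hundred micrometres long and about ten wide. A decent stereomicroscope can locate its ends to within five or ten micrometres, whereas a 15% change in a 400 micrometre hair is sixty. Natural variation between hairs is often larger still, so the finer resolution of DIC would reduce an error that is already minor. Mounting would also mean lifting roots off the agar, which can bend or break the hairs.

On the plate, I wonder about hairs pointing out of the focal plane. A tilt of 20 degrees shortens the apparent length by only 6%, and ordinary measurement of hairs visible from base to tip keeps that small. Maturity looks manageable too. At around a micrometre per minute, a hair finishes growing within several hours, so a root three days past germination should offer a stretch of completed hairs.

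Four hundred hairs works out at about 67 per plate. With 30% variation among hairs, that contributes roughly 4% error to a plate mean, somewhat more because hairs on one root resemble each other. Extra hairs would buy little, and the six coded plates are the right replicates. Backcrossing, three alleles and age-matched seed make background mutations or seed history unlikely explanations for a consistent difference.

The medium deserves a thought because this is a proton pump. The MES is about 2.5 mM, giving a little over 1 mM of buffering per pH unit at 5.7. That is little reserve, and it shrinks as the pH falls further below the pKa. Roots that pump harder could acidify the nearby agar more than wild type does, so plates poured from one bottle need not provide the same environment. Would that change hair length enough to matter? Acid can loosen walls but also stress a growing tip, and the calculation cannot say which wins.

The empirical answer, so far from only a few activated alleles, is that it can matter greatly. Such lines can make shorter hairs than wild type on the usual MES and longer hairs at 10 mM, apparently because acidified medium curtails growth. That concentration is a working value with no established optimum. A side-by-side comparison would reveal the effect in your lines.

I would photograph on the plate with the stereomicroscope, but grow six plates per genotype on each of two media, your usual one and one with 1.95 g/L anhydrous MES (10 mM). Set both to pH 5.7 with potassium matched, and test whether the genotype difference depends on buffer before concluding anything about the pump.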